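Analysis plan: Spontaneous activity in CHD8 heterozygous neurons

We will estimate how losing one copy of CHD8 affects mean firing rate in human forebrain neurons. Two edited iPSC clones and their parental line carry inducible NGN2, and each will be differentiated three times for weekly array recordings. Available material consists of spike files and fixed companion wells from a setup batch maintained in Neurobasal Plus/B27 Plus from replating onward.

Batches will qualify for analysis only if six days of forebrain patterning preceded doxycycline and the neurons spent their first replated week in standard Neurobasal with retinoid-free B27 before entering Plus. The setup batch is excluded because earlier Plus exposure promotes posterior identity, even in patterned cells. Activity thresholds cannot screen for this, since affected neurons still spike. We will instead assess FOXG1, TBR1 and HOXA1 two weeks after replating. Because this timing is unverified in our clones, companion wells will receive immediate, delayed or no Plus for marker comparison.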